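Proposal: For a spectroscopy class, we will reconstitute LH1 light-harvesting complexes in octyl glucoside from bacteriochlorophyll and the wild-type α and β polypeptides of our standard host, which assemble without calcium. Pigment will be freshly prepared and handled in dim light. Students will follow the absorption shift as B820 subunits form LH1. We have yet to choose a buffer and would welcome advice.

Review: Pigment decay would be most readers' concern, but fresh material and dim light address it. The buffer will vastly outnumber the polypeptides, and at such ratios even feeble interactions can obstruct a process. With fragile engineered LH1, an ionic strength around 0.06 M can wipe out calcium-free assembly and suggest a false calcium requirement.

That trouble, however, depends on assembly being marginal already. You are using the standard wild type, which assembles equally well in classic phosphate and in low-salt Tris, and you will add no calcium for phosphate to precipitate.

Use the customary 50 mM phosphate at pH 7.5. Add pigment, dilute the detergent from 0.9% through 0.75% to about 0.64% while watching B820 form, and then chill to 4 °C.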